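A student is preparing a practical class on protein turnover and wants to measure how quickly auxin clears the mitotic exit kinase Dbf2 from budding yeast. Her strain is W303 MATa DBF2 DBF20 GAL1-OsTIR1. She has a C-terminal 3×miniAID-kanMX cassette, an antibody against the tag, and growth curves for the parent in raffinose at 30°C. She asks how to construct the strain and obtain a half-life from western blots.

Every depletion curve comes from cells that survived carrying the tag before induction. Their remaining activity must therefore exceed the minimum needed for life.

Write that condition as fD + P > T. Here D is the activity of untagged Dbf2, f is the fraction retained after tagging, P is the contribution of its paralog Dbf20, and T is the survival threshold.

In dbf2-2 dbf20Δ cells, D is already reduced and P is zero. One or three C-terminal miniAID repeats then take the sum below T without any induction. That strain needs CDC14-TAB6-1 first, which effectively lowers T by loosening the nucleolar anchoring of Cdc14.

This student's strain has wild-type kinase genes, including DBF20. Dbf20 supports life even when DBF2 is deleted, so P alone exceeds T. She can tag directly.

1. Transform the cassette and select on YPD with G418.
2. Confirm both junctions by PCR, sequence the fusion, and check for a protein of the expected size.
3. Compare uninduced growth of independent clones with that of the parent.
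4. Grow cells in 2% raffinose at 30°C, add 1% galactose, and allow about an hour for OsTIR1 expression.
5. Split the culture, giving one half 0.25 mM indoleacetic acid and the other half solvent. Sample both at 0, 10, 20, 40, 60 and 90 minutes.
6. Blot within the linear detection range, normalize to a loading control, and divide by the starting value to obtain R(t).

If synthesis is constant and loss is proportional to abundance, R approaches a plateau B, giving R(t) = B + (1 − B)exp(−kt). Fit B and k. The half-time of the decline is ln(2)/k, an apparent half-life that includes dilution by growth. The solvent samples should stay roughly level. Continued proliferation in auxin is expected because Dbf20 remains, so the blot is the test of depletion.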